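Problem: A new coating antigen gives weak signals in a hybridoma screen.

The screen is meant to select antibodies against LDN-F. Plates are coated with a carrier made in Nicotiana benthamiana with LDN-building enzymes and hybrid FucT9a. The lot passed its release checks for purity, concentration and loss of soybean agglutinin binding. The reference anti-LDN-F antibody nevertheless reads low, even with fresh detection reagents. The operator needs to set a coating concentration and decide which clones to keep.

Likely cause: The antigen may carry much less LDN-F than its release checks imply. Soybean agglutinin fails to bind when fucose masks GalNAc, but also when there is no GalNAc on the antenna. Hybrid FucT9a can generate a substantial amount of fucosylated terminal GlcNAc. Heavier coating adds more of both products and could select clones against the wrong one.

Action: Keep the clones until you have established what is on the plate.

1. Blot the lot with anti-LDN-F beside carrier made without added fucosyltransferase. A faint band supports this diagnosis. A clear band does not exclude it, because even a minor motif can stain.

2. Free the glycans from both samples with PNGase A and tag them with anthranilic acid.

3. Acquire negative-mode spectra before and after treatment with β-N-acetylglucosaminidase and β-N-acetylhexosaminidase together. Verify that the control's antennae are fully removed.

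4. Identify the survivors by mass, since both fucosylated products resist treatment. Expect m/z near 1030, plus 203 per antennary HexNAc, 146 per fucose and 132 per xylose. On cores carrying xylose and fucose, single LDN-F is 1860 and fucosylated GlcNAc is 1657. A resistant 1714 indicates LDN-F without core fucose, whereas a digestible one is LDN or two terminal GlcNAcs.

5. Express each product as a fraction of total glycan intensity in the digested spectrum, and confirm that the samples rank as on the blot.

Remedy: If the side product is substantial, remake the antigen with Schistosoma mansoni FucTD or FucTE, titrate the coating and rescreen. These enzymes also suppress lectin binding, but tend to place LDN-F on most glycans without detectable fucosylated GlcNAc. Support for this is semiquantitative and limited to a single carrier and host, so analyze the replacement as well. List both products separately on the lot record, and warn that the side product could bind fucose-recognizing receptors. Enter no ratio without spectra.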